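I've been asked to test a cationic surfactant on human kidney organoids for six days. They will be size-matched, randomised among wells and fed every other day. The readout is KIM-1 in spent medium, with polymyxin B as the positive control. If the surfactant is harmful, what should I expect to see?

Uneven organoid size would be most people's concern, but matching and randomising deal with it. However, I'm judging the inside of a tissue by what comes out, and a state that needs an export step to be seen can pass unnoticed. Bacteria can persist in a mouse's gut through weeks of negative faecal cultures, though nobody knows why.

Here injury becomes visible only if cells make and release KIM-1. So I can't count on a rise, and might wrongly acquit the surfactant.

In tubule chips, sparse evidence shows KIM-1 staying flat at ten times a concentration that kills cells, while polymyxin B raises it. For organoids that's only a suspicion, but my control can't dismiss it. I'll count dead cells at each dose by confocal imaging, checking dye penetration, and measure surfactant in medium and lysates. Excess death with unchanged KIM-1 would confirm a miss. I'll write "no detectable injury" only with normal viability and demonstrated exposure.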